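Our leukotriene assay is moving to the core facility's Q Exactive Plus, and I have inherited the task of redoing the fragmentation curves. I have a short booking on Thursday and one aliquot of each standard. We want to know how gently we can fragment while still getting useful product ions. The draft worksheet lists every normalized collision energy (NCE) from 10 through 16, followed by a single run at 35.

That worksheet might buy me only two different spectra. On the closely related HF, lipid mediators often give the same relative intensities at all settings below about 18. I should be ready for a similar plateau on the Plus, although the number comes from one instrument and I'll have to locate the edge myself.

So Thursday starts with replicates at 10, 18 and 20, each ion expressed as a fraction of its scan total. Should 10 and 18 be indistinguishable, I'll cross out everything between them. Should they differ, some low settings go back in. If even 20 looks the same, I'll keep climbing until the fractions move.

The rest of my sample belongs mostly just beyond that point. An edge at 18 would mean running 22, 24 and 27, then 32 and 40. That leaves enough distinct energies for a four-parameter log-normal fit per ion after I drop the point at 10.

I'll check the residuals at both ends and draw the curves only above the edge. I should also tell the group that dialling lower within the plateau won't make the spectrum any gentler.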